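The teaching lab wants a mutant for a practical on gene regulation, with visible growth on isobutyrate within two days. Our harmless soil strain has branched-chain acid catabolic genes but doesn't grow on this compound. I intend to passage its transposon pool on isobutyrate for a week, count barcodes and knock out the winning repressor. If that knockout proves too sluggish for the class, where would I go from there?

I would be picking a champion from entrants that mostly never move. Winning such a race takes very little speed, and entrants with one change apiece tell me nothing about pairs.

A week's enrichment could therefore crown a mutant that leaves the students with clear tubes. Trying the runners-up individually might then fail too, if two repressors block separate steps. That is a plausible explanation with thin evidence.

The next thing to try is adding a weak hit to the strong one, even if the weak one does nothing alone, and I should start now. I will also screen isovalerate, 2-methylbutyrate and glucose. My partner should exceed fitness 1 and t-score 4 on isobutyrate, score strongly on a related acid but not glucose, and lie near a suitable catabolic operon. I will make the two in-frame singles and the double simultaneously, and time their growth against the parent's.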